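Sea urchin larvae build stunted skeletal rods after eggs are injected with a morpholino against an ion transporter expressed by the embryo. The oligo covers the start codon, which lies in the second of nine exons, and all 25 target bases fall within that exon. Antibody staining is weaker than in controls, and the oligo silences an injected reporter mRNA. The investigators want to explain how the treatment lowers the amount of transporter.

Protein output is roughly the amount of correctly spliced message multiplied by translation per message. Staining reflects the product of these terms, while an injected reporter mRNA tests only the second. The first remains unmeasured.

It can change because morpholinos also bind unspliced RNA. Binding within an internal exon can make the cell skip that exon, which here would remove the start codon. Moving the target across an exon–exon junction would guarantee nothing, since sparse evidence indicates that about 12 contiguous matches can cause intron retention.

To measure the missing term, run RT-PCR between exons 1 and 3 at the dose that stunts the rods. If the normal product has length N, skipping gives N minus the length of exon 2, and retention gives N plus the intron's length. Long introns need an intronic primer. Accept a larger band only if it withstands DNase, requires reverse transcriptase and exceeds the level in control-injected siblings. Sequence altered products.

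Finally, quantify normal message against a reference transcript, because abnormal RNA may be degraded. Normal splicing and abundance would support a translational block.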